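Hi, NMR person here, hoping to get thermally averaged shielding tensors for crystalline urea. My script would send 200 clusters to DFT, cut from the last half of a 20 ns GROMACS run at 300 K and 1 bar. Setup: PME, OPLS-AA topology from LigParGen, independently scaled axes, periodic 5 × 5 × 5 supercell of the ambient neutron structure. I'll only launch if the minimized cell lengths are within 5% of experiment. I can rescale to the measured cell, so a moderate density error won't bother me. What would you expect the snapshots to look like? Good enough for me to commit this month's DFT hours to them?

Urea's cell is about 5.66 by 5.66 by 4.71 Å, so your box holds 250 molecules and its shortest side is roughly 2.35 nm. That accommodates a 1.0 nm cutoff. Your snapshots fall 50 ps apart, much longer than lattice vibrations, and 200 of them reduce random error to about 7% of the instantaneous spread. Sampling is adequate, provided the structure being sampled is the right one.

That is the doubtful part. Urea forms an open, tetragonal lattice in which each oxygen accepts four hydrogen bonds. LigParGen combines generic parameters aimed at liquids with fixed charges derived from one molecule. Errors in relative packing energies can easily reach several kJ/mol, comparable both to the gaps between packings and to thermal energy, 2.5 kJ/mol. Independently scaled axes let the lattice deform, and the 10 ns before your first snapshot allows thousands of librations in which to escape. I think there is a substantial risk that your snapshots will show tilted molecules and rearranged hydrogen bonds, with unequal a and b axes or partial disorder.

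Your 5% test would probably miss this, because minimization from a symmetric structure tends to retain that symmetry even when the minimum is too shallow to survive heating. Rescaling restores the cell lengths but cannot turn molecules back or reconnect them. Wrong hydrogen bonding could shift nitrogen tensor components by several ppm and oxygen components by tens, a bias that averaging will not remove.

Hold the DFT hours until you have compared the last 10 ns with the neutron structure, looking for equal average a and b, C=O bonds aligned along c in opposing directions, perpendicular molecular planes, and four hydrogen bonds per oxygen. This 2,000-atom run should take only hours. If that packing survives, rescale and launch. If it does not, discard those snapshots and generate new ones by periodic, dispersion-corrected DFT phonon sampling at the measured cell.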